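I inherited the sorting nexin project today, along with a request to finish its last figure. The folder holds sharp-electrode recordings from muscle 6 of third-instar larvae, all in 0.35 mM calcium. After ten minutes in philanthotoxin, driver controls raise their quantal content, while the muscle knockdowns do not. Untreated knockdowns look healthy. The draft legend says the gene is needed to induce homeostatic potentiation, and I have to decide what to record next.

The routine move is to add more cells in the same saline, but no number of them could distinguish failed induction from potentiation that cannot be expressed in low calcium. Even a muscle knockdown with a healthy baseline can fail completely there and compensate at physiological levels.

So my priority is 1.5 mM calcium, with the same magnesium and both genotypes treated and untreated. I'll use two-electrode voltage clamp, because large potentials sum nonlinearly and could conceal a deficit. Mean evoked amplitude over mean miniature amplitude gives me quantal content, which should double within a genotype if miniatures halve. I must also compare untreated release again.

Suppose the knockdown recovers. I'll fill in 0.5, 0.7 and 1.0 mM, then apply toxin at 0.3 mM and record straight after switching to 1.5 mM, before fresh induction has much time to occur. Full compensation, backed by a GluRIIA cross, would change our legend to calcium-sensitive expression. Failure everywhere, with working controls, would let me write "required across the tested range," though still not "required for induction."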